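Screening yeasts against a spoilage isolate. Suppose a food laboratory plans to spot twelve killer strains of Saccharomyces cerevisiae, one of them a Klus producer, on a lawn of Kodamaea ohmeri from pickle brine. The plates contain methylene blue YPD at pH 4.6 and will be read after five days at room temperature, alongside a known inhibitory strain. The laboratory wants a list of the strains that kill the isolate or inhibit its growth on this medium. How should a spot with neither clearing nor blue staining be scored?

The requested list concerns only killing and growth inhibition, which are exactly what clearing and methylene blue detect. Longer incubation matters when the question is whether a yeast responds at all. On K. ohmeri LESF 1474, the Klus producer DSM-70459 causes a late white halo rich in elongated cells without detectable killing, and routine scoring misses it. Such a halo would add no strain to this list. Read the plates on day five as planned, and score the blank spot as "no killing or inhibition under these conditions."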